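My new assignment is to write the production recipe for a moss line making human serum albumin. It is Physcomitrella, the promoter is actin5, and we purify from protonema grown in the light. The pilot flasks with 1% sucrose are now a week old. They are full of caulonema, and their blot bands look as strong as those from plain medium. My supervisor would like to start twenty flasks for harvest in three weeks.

I will recommend sugar-free Knop medium for all twenty flasks, with a small auxin test alongside. Matching bands at one week do not clear sucrose. In this expression system it can leave early production intact and then take nearly all the product by week three. Glucose can do similar damage without a useful return in growth.

Nor should those filaments persuade me. Auxin also makes caulonema, but its benefit to production does not come along when sugar causes the differentiation.

For the side test, I will give three sugar-free flasks 10 µM 1-naphthaleneacetic acid early in growth and leave three untreated. Twice a week until day 21, I will measure nitrate, fresh weight and albumin per gram. Multiplying the last two will show which treatment and date deliver the most albumin, allowing for any growth lost to auxin.

What is known about sugar rests on a single line, and ours could differ. Keeping both sets of pilot flasks for another fortnight and assaying them again is a cheap way to find out.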